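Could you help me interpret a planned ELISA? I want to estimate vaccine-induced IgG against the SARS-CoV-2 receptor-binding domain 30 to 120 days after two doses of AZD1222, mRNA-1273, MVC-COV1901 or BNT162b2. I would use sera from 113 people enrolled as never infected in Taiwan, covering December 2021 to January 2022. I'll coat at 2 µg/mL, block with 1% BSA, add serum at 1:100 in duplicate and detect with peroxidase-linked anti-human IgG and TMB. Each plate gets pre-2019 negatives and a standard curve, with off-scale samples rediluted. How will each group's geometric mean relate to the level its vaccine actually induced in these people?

In an indirect ELISA, the coated receptor-binding domain captures specific antibody, and the TMB signal rises with the amount of IgG bound. Your standard curve puts all plates on one scale, redilution keeps strong sera from being compressed at the top, and the pre-2019 sera define background. All four vaccines are based on the ancestral spike, so an ancestral-sequence coating antigen suits them all.

The assay cannot tell whether an antibody came from vaccination or infection, so I would ask whether some of your never-infected participants had an unnoticed infection. That could raise an individual's level severalfold or more, and in many countries at that date it would have been a serious problem. Taiwan, however, had recorded fewer than 20,000 cases among about 23 million people by the end of January 2022, under 0.1%, and its large Omicron wave did not begin until that spring. Even if true infections were ten times the recorded number, you would expect roughly one among 113 people. One person with a tenfold elevated level in a group of about 28 would raise its geometric mean by roughly 9%, which is small beside the severalfold differences usual between individuals and between vaccine types.

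Each group's geometric mean should therefore be a good estimate of the vaccine-induced anti-RBD IgG those people had when their blood was drawn, within ordinary assay and sampling error. Calculate it from the dilution-corrected concentrations, and report it with a 95% confidence interval and the group's median time since the second dose, since levels decline between days 30 and 120. You can run the assay as planned.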